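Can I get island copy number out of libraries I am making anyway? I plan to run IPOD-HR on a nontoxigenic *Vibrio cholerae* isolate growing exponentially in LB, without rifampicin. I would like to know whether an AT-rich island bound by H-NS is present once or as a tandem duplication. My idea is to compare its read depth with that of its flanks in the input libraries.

Go ahead with ordinary coverage analysis. Quiet, AT-rich DNA overlapping H-NS sites does come out depleted from the IPOD-HR interphase in at least one *V. cholerae* strain, which is why occupancy maps need negative domains called as well as positive ones. Your input is set aside before that extraction, so this depletion cannot affect it.

Apply your usual GC correction, then divide the island's median depth by that of nearby single-copy DNA, which controls for the replication gradient. Read a ratio near one as a single copy, and follow up a ratio near two with junction PCR.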